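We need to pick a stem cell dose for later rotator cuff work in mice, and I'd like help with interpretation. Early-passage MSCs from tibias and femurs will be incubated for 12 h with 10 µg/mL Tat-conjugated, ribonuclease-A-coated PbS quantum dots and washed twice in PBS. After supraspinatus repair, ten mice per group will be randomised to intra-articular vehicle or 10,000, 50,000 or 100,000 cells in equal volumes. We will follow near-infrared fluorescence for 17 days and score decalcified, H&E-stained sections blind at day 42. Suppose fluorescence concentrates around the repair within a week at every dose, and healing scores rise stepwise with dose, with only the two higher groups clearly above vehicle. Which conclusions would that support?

Let's first ask what the label does to our cells. Lead can be toxic, and Tat carries ribonuclease inside. However, PbS is very poorly soluble, the dots mostly remain in endosomes, and cytosolic ribonuclease inhibitor binds RNase A tightly. Damage severe enough to disable the cells is unlikely at this exposure and fits poorly with healing that improves with dose. Identical labelling should also preserve the dose ranking.

Next we ask what is glowing. Tat sticks to membranes, so two PBS washes may leave some surface dots, and macrophages can inherit dots from dead cells. Most label should enter the joint with MSCs, making early localisation reasonably informative, but later signal cannot establish survival. Our healing scores are independent of this, since decalcification and H&E don't rely on the label.

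We can conclude that the labelled preparation gathers around the repair and improves day-42 histology in a dose-related way. The lowest tested dose with clear benefit is 50,000 cells, a reasonable working choice. We would choose 100,000 for the largest observed response, although its superiority needs a direct comparison. We haven't shown that 10,000 cells do nothing, that cells engraft, or that repairs are mechanically stronger.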